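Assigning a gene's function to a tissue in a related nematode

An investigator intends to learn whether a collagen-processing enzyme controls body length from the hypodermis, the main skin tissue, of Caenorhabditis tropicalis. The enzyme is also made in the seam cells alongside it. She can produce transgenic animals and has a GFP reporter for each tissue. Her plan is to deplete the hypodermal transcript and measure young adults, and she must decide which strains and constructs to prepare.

Silencing in one tissue does not always extend to its neighbor. In C. elegans, a hypodermal GFP hairpin strongly suppresses hypodermal GFP, yet the seam reporter scm::GFP shows no visible decline. If C. tropicalis behaves likewise, engineering a transport mutant first would waste weeks. Observations of spread conflict between laboratories, however, and sparing cannot be assumed for another species or an endogenous gene.

Begin with a pilot in the ordinary strain. Choose the C. elegans promoter variant dpy-7syn1, because native dpy-7 is weakly active in that species' dividing seam cells, and confirm where it is expressed in the new host. Use it to drive a GFP hairpin, with a red co-marker. Image both reporters in carriers and stage-matched non-carrier siblings at identical, unsaturated settings.

Should both signals fall, the first thing to try is a repeat with sid-1 disrupted, since C. elegans needs that gene to import silencing RNA. Should only the hypodermal signal fall, substitute the enzyme's hairpin, verify undiminished seam transcripts by single-molecule fluorescence in situ hybridization, and measure the adults.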